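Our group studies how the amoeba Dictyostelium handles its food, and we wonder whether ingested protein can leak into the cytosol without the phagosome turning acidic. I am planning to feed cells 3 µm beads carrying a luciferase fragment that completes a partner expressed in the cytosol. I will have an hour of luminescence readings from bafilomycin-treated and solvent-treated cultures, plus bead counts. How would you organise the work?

A phagosome treated with a proton pump inhibitor may still become mildly acidic. This happens in mouse MutuDC cells, where saporin escapes under 0.5 µM bafilomycin but gives no measured escape under ammonium chloride. Labs report different outcomes, and the pattern is not established for amoebae or your cargo, so treat it as something to look for.

First, set up solvent, bafilomycin and ammonium chloride cultures side by side.

Second, and most importantly, measure what each treatment does to phagosome pH across your hour. Try labelling your beads with 0.2 mM pHrodo and coating them with 1 mg/mL ovalbumin, then follow amoebae that hold one bead. Prepare references with ionophores in neutral and roughly pH 6.5 buffers, and refine the measurement until they separate. A bafilomycin trace that exceeds the neutral reference beyond replicate variation means acidification continues. One that matches it all hour means the drug is adequate at that resolution.

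Third, choose the lowest ammonium chloride concentration that levels the trace as your opening dose. Check that the fragment still comes off the beads and that the completed luciferase still glows.

Fourth, coat beads with decreasing amounts of fragment, holding total protein constant with BSA, and compare light output at matched bead uptake. This reveals how large a loss of leakage you could miss.

Finally, interpret the light alongside the pH. Darkness under ammonium chloride alone might reflect a need for mild acid, but might also reflect swollen compartments, altered trafficking or reduced release. If leakage continues in verifiably neutral phagosomes, conclude that it needs no acidification, as far as your assay can detect. If it continues in mildly acidic ones, limit your conclusion to saying that strong acidification is not needed.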